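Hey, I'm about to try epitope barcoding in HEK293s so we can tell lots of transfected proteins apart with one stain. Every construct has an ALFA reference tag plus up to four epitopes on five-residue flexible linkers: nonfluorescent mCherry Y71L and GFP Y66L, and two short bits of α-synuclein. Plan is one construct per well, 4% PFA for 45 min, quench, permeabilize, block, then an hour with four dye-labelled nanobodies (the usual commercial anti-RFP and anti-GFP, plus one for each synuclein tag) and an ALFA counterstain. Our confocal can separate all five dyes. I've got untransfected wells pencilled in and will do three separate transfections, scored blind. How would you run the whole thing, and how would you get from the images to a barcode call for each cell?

Run it as planned, adding ALFA-only, single-epitope and all-four constructs to each transfection, and call each ALFA-positive cell as four yes/no bits.

Wash well and image sequentially at fixed, unsaturated settings. Segment on ALFA, subtract the background from untransfected wells, and correct bleed-through using the single-epitope wells. Within each mask, divide each channel by ALFA, which cancels most of the variation in expression. Set each threshold between known positives and negatives from one transfection, then lock it and score the other two blind, leaving very dim cells uncalled. Since each well holds one known construct, you can tabulate true against called barcodes and report accuracy and the fraction uncalled.

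Could the darkening mutations cost you nanobody binding? They would have to change the outside of the protein, but both replace the chromophore tyrosine buried inside the barrel, which still folds. The usual anti-GFP and anti-RFP nanobodies bind the outer surface, so expect both tags to stain well and give clear on and off populations.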